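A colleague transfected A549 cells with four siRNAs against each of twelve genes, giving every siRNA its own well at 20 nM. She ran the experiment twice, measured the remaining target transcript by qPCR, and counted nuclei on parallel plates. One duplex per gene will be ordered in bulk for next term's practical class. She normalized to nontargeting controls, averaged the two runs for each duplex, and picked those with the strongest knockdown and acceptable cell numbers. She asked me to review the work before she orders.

A hasty review would say that she used four times too many wells, and its advice would erase the differences she needs to see. Separate wells can be wasteful when the four values are merely averaged to rank genes. In that setting, duplicate pools can score genes as reproducibly and free wells for new sequences. Even there, results differ among labs, and one should check both formats on a subset against independent siRNAs.

Here, however, she is buying one duplex per gene. The thing being judged is the individual sequence, and a mixed well cannot reveal which member silenced the transcript or which one harmed the cells. Her 48 separate conditions are all needed.

Her analysis also suits the job. Nontargeting controls give an appropriate baseline for a small, selected set, and repeating the same duplex tests the performance of the very reagent the class will use. She should confirm that the controls behaved and that each chosen duplex worked in both runs, then place the order as planned.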